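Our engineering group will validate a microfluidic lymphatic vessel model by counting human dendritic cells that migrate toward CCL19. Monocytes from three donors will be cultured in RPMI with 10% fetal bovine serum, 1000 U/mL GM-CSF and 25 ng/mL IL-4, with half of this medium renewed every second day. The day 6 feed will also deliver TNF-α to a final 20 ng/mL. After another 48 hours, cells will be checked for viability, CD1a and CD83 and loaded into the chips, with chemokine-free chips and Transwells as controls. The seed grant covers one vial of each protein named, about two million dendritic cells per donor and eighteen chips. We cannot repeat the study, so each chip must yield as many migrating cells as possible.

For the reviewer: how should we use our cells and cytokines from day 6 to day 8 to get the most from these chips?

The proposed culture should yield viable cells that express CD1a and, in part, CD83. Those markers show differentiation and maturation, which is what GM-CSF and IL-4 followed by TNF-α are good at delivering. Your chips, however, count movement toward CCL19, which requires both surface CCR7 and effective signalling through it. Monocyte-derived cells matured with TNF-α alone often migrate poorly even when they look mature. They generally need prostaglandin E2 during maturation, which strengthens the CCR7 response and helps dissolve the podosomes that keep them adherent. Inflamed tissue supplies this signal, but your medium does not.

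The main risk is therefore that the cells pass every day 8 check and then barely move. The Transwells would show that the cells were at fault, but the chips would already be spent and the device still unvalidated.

Before buying anything, I would ask whether something already in the medium works against migration. The day 6 feed carries IL-4 into maturation, although its job of steering monocytes away from a macrophage fate is largely done. IL-4 opposes many inflammatory responses in these cells, including their own prostaglandin production, so it risks blunting the CCR7 response to a modest stimulus such as TNF-α. Omitting it from a half feed could leave up to half behind, probably still an active dose, so removal needs a wash.

That costs only a few cells, and I would choose it over buying prostaglandin to push against a possible inhibitor. Differentiated cells receiving a maturation signal are unlikely to revert within 48 hours, and your CD1a stain should reveal any substantial drift.

On day 6, collect all the cells, including those floating, and wash them two or three times in cytokine-free medium. Replate in fresh RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α, without IL-4, and load the chips on day 8 with your planned controls.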